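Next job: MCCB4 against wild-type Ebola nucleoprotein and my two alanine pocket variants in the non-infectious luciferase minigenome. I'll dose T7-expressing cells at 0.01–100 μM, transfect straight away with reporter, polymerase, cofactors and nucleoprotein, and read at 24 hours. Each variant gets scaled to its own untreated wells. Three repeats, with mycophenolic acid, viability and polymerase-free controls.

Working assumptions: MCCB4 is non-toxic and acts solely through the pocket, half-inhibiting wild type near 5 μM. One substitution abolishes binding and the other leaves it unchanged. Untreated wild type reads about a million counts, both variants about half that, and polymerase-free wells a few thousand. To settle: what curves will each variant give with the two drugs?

Let's start with what we divide by, since each variant gets its own denominator. If a substitution killed nucleoprotein function, we would be scaling background to 100%, and its flat curve would mimic resistance. But our variants give about 500,000 counts against a few thousand without polymerase. Background is therefore roughly 1% of their signal, compared with 0.5% for wild type. That difference doesn't quite cancel, but it only nudges the bottom of the curve. Background would need to be tens of times higher to mislead us.

Next we can ask whether halving the activity changes drug sensitivity in itself. Scaling removes a constant factor, but if wild type had spare nucleoprotein capacity that a variant lacked, the variant could be somewhat easier to inhibit. That might shift a midpoint modestly, but it would not flatten a curve. Mycophenolic acid also checks that each signal can be suppressed, since it depletes GTP through a host enzyme, independently of the pocket.

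So we expect the non-binding variant to stay near 100% across the MCCB4 range. The variant that retains binding should roughly overlay wild type, with half-inhibition near 5 μM. Assuming a simple one-site slope, that leaves about 83% at 1 μM, 33% at 10 μM and 5% at 100 μM. With mycophenolic acid, both variants should give falling curves much like wild type's. That pattern would show specific loss of MCCB4 sensitivity in a variant that still works.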